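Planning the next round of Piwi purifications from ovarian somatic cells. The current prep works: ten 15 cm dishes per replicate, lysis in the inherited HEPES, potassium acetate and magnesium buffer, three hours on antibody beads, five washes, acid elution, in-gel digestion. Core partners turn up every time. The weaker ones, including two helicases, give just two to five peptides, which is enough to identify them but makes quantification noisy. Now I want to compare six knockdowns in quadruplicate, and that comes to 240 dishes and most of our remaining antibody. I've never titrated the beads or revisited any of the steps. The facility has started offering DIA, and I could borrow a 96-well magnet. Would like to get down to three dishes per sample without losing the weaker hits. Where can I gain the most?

Your biggest gain should come from replacing acid elution and in-gel digestion with on-bead digestion and DIA.

1. Digest directly with about 0.3 µg trypsin/Lys-C. If antibody peptides dominate, crosslink the antibody and use SDS elution with SP3 cleanup.
2. Use DIA to reduce missing values, keeping targeted PRM as a fallback for the helicases.
3. Titrate 1, 3 and 10 µg antibody on magnetic beads, choosing the lowest that depletes about 80% of Piwi.
4. Scale the lysis volume down, since dilution costs weak partners. Try replacing magnesium with 1 mM EDTA throughout, which may retain helicases by stalling ATP hydrolysis. Some partners need magnesium or nucleotide, so compare against your current buffer with and without AMP-PNP.
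5. Try one hour of binding and three quick washes on the magnet, the last two without detergent.

First, pilot three dishes in triplicate alongside IgG, aiming for helicase CVs below 20%. Then randomize all 24 samples on one plate and normalize to Piwi.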